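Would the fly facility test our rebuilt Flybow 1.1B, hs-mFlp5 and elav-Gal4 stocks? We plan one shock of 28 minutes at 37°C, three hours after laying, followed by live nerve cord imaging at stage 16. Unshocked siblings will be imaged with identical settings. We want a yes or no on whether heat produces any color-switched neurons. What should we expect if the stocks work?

Autofluorescence or spontaneous switching could mimic success, but your unshocked siblings will reveal those. A single pulse given to progenitors of staggered ages also raises a question, because it can miss those not yet able to respond. Flybow appears to recombine after neuroblasts delaminate, often after their first division, so early shocks undersample late lineages and omit first-born cells.

That may well happen in your embryos, but it only misleads when the answer depends on which cells are labeled. Any heat-induced switched neuron answers your question, and early neuroblasts will provide them.

Expect scattered colored clusters against default GFP, clearly exceeding any in the siblings. We will use your single early shock, hold the embryos at 14.5°C for 16–18 hours, and rewarm them at 25°C for 5.5 hours before scoring.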